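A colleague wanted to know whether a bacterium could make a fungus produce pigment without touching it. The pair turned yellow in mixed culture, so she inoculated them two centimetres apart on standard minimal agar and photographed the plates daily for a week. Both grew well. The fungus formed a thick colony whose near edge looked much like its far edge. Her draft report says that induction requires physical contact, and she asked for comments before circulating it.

Colour at a distance arises when a bacterial compound diffuses through agar and reaches fungal cells at a sufficient dose. Even minimal medium produces dense mycelium in which the response is barely visible, probably because so many cells share the compound. Her plates could therefore look this way with or without a diffusible signal. She should repeat the experiment with thin growth.

The base agar should contain 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, with no added carbon or nitrogen. She should cut two opposing 15 mm wells, varying the gap between plates because no best distance is known. One well gets fungal minimal agar with 1% glucose, 10 mM nitrate and any required supplements. The other gets bacterial agar, such as M79 for a streptomycete. Each plug receives 1 µL of spores, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium.

Over about seven days at 30°C, she should watch for colour in the thin hyphae facing the bacterium before the colonies meet. The far side should stay pale. A fungus-only plate will show whether her strain can spread without starvation turning on its pigment.

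To exclude hidden contact, she can enclose the bacterium in dialysis tubing, or substitute 10 µL of sterile-filtered seven-day supernatant on a small plate. Either should give weaker colour. To check the pigment, she should cut 1 cm squares across both colonies, extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20), and compare absorbance at 400 nm with LC-MS measurements of the expected metabolites.

This design rests on qualitative experience with one pairing, and nutrients may also affect pigment directly, so she should run her original plates alongside. A positive result would establish action at a distance on agar, leaving open what happens in nature.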